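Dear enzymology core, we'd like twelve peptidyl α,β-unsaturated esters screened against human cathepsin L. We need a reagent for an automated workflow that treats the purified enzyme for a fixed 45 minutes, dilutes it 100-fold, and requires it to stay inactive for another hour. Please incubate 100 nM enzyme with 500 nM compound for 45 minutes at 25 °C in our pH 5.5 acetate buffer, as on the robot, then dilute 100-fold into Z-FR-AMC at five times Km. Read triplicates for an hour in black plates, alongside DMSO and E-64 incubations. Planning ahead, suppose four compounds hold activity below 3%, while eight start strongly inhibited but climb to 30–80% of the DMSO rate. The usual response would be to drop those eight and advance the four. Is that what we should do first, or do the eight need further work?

The eight would deserve more work if the screen could have failed them for a reason that would not apply on your robot. These esters are expected to alkylate the catalytic cysteine, so returning activity could mean either that an adduct reverses or that much of the enzyme was only bound noncovalently when diluted. In the second case, a longer incubation might rescue them. But your 45 minutes is fixed, and the concentrations, buffer and temperature already match the workflow, so distinguishing those mechanisms would not change your choice.

Could too little compound be responsible? A fivefold excess is modest, but simply running out would leave active enzyme from the first reading, whereas these start inhibited and recover. Substrate at five times Km does compete with rebinding, so recovery might be smaller if your robot dilutes without substrate. Even then, you would be relying on about 5 nM residual compound to keep recapturing the enzyme, when four alternatives hold up under competition.

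Substrate depletion is a risk with 1 nM cathepsin L over an hour, and a flattening DMSO curve would inflate late percentages. It cannot make an inhibited well speed up, however, or make the four look better than they are. Nor is optical interference a plausible explanation for the four at 5 nM. They might be very slowly reversible rather than permanent inhibitors, but you need an hour of inactivity, and that is what you will have measured, with E-64 as the benchmark.

So yes, on that result I would confidently drop the eight and advance the four. The eight need no further work for this purpose.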